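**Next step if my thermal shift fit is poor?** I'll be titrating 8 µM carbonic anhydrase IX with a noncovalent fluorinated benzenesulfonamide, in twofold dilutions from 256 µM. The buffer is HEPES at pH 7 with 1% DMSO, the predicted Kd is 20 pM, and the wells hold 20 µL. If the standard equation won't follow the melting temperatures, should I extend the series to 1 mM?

**Best answer:** Adding more helps only while the readout still responds to dose, and at extreme affinity it may not. A model that expects a response will account for its absence by distorting whichever parameter you leave free.

Your free parameter is Kd. With picomolar sulfonamides, melting temperature (Tm) can stop rising once there is one ligand per enzyme, perhaps because release is too slow to equilibrate during heating. The Kd calculated from a given Tm scales with free ligand, so extending a plateau would only make your compound look weaker.

Spend the wells between 4 and 16 µM instead, retaining a few high doses to show the shape, and determine how much enzyme is active. If flattening starts well above one equivalent, investigate solubility. If it starts at one equivalent, make the ligand-depletion curve pass through the ligand-free Tm and the first saturated point, excluding later points from the fit.

This remedy rests on one compound series, so test it at pH 5, where affinity is lower, using unfolding parameters for that pH. Convert each result:

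Kd,int = Kd,obs / [(1 + 10^(pKs − pH))(1 + 10^(pH − pKz))]

Here pKs and pKz are the pKa values of the sulfonamide and zinc-bound water. A gap beyond about twofold leaves your estimate unconfirmed.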